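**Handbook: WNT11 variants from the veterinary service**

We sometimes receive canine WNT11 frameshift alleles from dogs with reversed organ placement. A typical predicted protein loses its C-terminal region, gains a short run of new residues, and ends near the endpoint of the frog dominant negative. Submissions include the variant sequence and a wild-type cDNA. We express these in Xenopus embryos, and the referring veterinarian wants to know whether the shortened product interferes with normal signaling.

Do not classify an allele by its resemblance to the frog reagent. Nearby endpoints can differ in potency, and orthologs can respond oppositely: an extra 12-residue deletion makes truncated human WNT11 more effective and frog Wnt11b less so.

1. **Build a canine panel.** Include a clean stop at the aligned position, another about 12 residues upstream, and further neighbors if possible. This step matters most, because neither length nor keeping the conserved cysteine predicts activity.

2. **Add three versions of the allele.** Make the exact variant, one with the new tail deleted, and one with the tail corrected to native residues. These separate length from composition, since a frameshifted tail can remove most activity. Leave off C-terminal tags.

3. **Inject equal mRNA amounts dorsally within one clutch.** Full-length canine WNT11 and the frog inhibitor show what excess and inhibition look like that day. Uninjected siblings supply the baseline.

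4. **Blot against a region every compared protein retains.** Calculate band divided by loading control, then divide by the same ratio for full length. An inactive construct may simply be scarce. Dimers on a non-reducing gel do not prove potency, because weak forms also dimerize.

5. **Record pitx2c as left, right, bilateral or absent.** More absent expression points to inhibition, while mainly bilateral expression points to excess activity. Both can disturb gastrulation and lower a β-catenin reporter, so those assays cannot decide.

6. **Confirm inhibitory candidates.** Look for reduced nodal1 in the left-right organizer, using plasmid because later, lower expression helps preserve the tissue. Wild-type rescue supports specificity.

7. **Size repeats from each construct's pilot.** Weaker constructs need more embryos.

Report the exact allele separately from its engineered relatives. This guidance rests on the human and frog proteins alone, and overexpression does not establish what happens in the dog.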